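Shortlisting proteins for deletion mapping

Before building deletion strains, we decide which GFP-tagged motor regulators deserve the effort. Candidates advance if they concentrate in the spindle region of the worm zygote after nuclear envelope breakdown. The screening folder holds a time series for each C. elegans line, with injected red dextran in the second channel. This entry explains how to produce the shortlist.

1. Reject nothing on a protein-to-dextran ratio. Dextrans of different sizes also collect in this region, so dividing can eliminate good candidates.
2. Reimage with inert, red-labeled polyethylene glycol (PEG), because the remedy is a different polymer.
3. Test PEG by itself, since support for it is thin. Require exclusion from intact pronuclei and a final spindle-to-cytoplasm ratio near one.
4. At that plateau, divide each candidate's spindle-to-cytoplasm ratio by PEG's. Advance those reproducibly above one, which exceed passive entry, although specific binding remains unproven.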